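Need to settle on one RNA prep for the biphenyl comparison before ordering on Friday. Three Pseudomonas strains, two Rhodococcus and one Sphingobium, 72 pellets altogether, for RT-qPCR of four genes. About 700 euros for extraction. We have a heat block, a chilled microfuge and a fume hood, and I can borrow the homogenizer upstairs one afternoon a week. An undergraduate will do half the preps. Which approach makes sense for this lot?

I'd use lysozyme followed by spin columns, which is easier for a beginner and needs no homogenizer. Rhodococcus is your hardest to lyse, but a high dose opens it without detergent. Get quotes from budget suppliers for 80 preps with DNase and 1 g of lysozyme, as the major brands will probably exceed 700 euros.

- Harvest about a billion cells per pellet in exponential phase, leaving biphenyl crystals behind. Transcripts may change during digestion, so first add a fifth of a volume of cold 5% phenol in ethanol. Pellet, freeze immediately and store at −80 °C.
- Digest Rhodococcus in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C. The others need only the kit's short digestion.
- Add the kit's lysis buffer and run the columns. TRIzol can recover Rhodococcus RNA poorly after lysozyme.
- Treat with DNase, inactivate it, and include no-RT controls in the qPCR.

Have the undergraduate practise on spare pellets, with supervised phenol handling. Split every strain and treatment evenly between you, so operator differences can't look like induction. Kits and strains differ, so try a stabilized pellet of each strain first, looking for a few micrograms of RNA and two sharp rRNA bands.

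If columns cost too much, bead beat in TRIzol or a cheaper equivalent. Allow roughly 200 euros for 100 mL of reagent, 100 for bulk beads and screw-cap tubes, 200 for DNase and 100 for solvents and glycogen. Before Friday, confirm that the homogenizer is a bead mill, since a rotor-stator won't open Rhodococcus well.

- Add 1 mL of reagent to each frozen pellet and beat with 0.1 mm zirconia beads for three 40 second bursts at about 6 m/s, icing between bursts. Avoid large steel beads, which seldom give intact Rhodococcus RNA.
- Freeze the lysates at −80 °C, so you can finish homogenizing in two afternoons.
- Working in batches of twelve in the hood, add 200 µL of chloroform and spin at 12,000 g for 15 minutes at 4 °C. Take only 400 µL of the aqueous phase to stay clear of the interphase. Precipitate with 500 µL of isopropanol plus glycogen, wash twice with 75% ethanol, dissolve in 30 to 50 µL of water, and treat with DNase.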